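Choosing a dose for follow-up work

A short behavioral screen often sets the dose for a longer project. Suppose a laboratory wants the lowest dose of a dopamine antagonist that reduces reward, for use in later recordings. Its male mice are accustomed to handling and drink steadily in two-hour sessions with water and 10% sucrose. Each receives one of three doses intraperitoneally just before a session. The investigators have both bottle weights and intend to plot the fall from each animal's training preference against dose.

Before fitting that curve, separate the two volumes. Preference is 100 × sucrose / (sucrose + water), and an unfamiliar injection, even of saline, can make a well-handled mouse drink more water while its sucrose intake barely changes. Because water intake starts so low, an extra half milliliter can cost around twenty percentage points. An inactive dose may therefore look effective against an uninjected baseline.

Repeat the screen with about two weeks of preparation. Record three or four uninjected sessions, subtracting empty-cage drip. Then inject vehicle immediately before sessions on consecutive days, continuing until dosing. The extra drinking tends to fade with daily injections but can persist with alternate-day ones.

Judge readiness by water intake on injected days. A sensible, though unvalidated, criterion is three consecutive sessions with water and preference inside their uninjected ranges. Use those sessions as the baseline, include a concurrent vehicle group, and require a fall in sucrose intake before accepting that a dose reduces reward.

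The evidence is limited to males in short tests, so measure the vehicle response locally first.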